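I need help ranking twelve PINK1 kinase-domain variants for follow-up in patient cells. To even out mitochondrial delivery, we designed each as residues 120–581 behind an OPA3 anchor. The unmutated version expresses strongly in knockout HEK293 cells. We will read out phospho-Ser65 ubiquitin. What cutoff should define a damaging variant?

Phospho-ubiquitin normally appears when depolarization stalls PINK1 at the TOM import complex, where it activates. This involves a predicted helix, residues 111–135, packing against the C-terminal extension. Your backbone bypasses TOM and cuts into that helix. Even your reference may therefore be blank, making any cutoff meaningless. Strong expression and reported Parkin recruitment by anchored fusions do not establish activity.

Rebuild the variants in full-length PINK1, because restoring Ile111 alone leaves the targeting problem. Express them at controlled levels beside wild type and kinase-inactive D384A. Compare three hours of 10 µM CCCP with vehicle, checking OPA1 cleavage for depolarization.

Quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-ubiquitin, dividing each by a mitochondrial loading control and then by the depolarized wild-type value. Rank on phospho-ubiquitin, and set your cutoff from replicate scatter in the controls. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest faulty substrate recognition.

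Labs have had mixed results with anchoring, so before recloning everything, test your present reference beside wild type and both anchored and HSP60-targeted 111–581.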